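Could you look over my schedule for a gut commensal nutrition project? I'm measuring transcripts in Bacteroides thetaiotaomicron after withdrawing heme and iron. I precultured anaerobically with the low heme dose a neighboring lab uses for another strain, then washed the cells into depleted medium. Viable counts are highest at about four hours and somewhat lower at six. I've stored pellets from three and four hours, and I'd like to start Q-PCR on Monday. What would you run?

I would test the preculture first. If that six-hour drop repeats, neither stored set should be trusted yet. In Haemophilus influenzae, heme starvation can make RNA too inconsistent to quantify even at the crest of the growth curve, with only a mild decline to follow. Internal supplies probably dwindle before viability does. Bacteroides also relies on outside heme, but I am extrapolating from limited, qualitative evidence, so this plan checks it directly.

1. Prepare independent precultures at your present heme dose and several higher ones. Sensitive H. influenzae needs about 2 μg/ml where tolerant strains manage on 0.1. Those amounts may not transfer, but they argue for spanning at least twentyfold.
2. Wash them identically in reduced buffer and inoculate depleted and replete media at one fixed density. Stay anaerobic so that oxygen does not complicate the result.
3. Follow viable counts at regular intervals, half-hourly around the harvests, to at least six hours. Flag the earlier samples of any condition that reproducibly declines, however gently.
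4. Extract at both three and four hours, and see how well total RNA and target yields agree between cultures. Give the three-hour samples equal scrutiny. If richer preculture removes the decline and tightens the yields, replace your stored pellets.
5. Verify that known uptake genes in your strain switch on during withdrawal and back off when both nutrients return, while an unrelated control stays constant. Subtract a validated reference gene's Ct from each target's to get ΔCt, subtract replete from depleted to get ΔΔCt, and calculate 2^(−ΔΔCt).
6. Settle on the lowest dose that maintains viability, gives repeatable RNA and preserves a clear response.

Should the drop prove to be plating noise and your transcripts reproduce well, keep your current recipe. For any comparison with the neighbors' strain, use a common preculture dose that both tolerate.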